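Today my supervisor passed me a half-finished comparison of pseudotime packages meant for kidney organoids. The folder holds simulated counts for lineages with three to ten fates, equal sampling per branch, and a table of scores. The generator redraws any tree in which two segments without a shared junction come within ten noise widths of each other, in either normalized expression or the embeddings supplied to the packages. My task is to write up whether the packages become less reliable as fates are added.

The thing that would spoil this write-up is a test set whose geometry stops matching its labels. That happens when nothing keeps new branches clear of old ones, so bushier trees offer more false bridges. Our redraw rule already excludes those near contacts, including in the spaces the packages actually see. Lower scores at ten fates could not be blamed on them. I can take the table at face value, so I will summarize each package by number of fates, include every level, and report the trends as differences in performance.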